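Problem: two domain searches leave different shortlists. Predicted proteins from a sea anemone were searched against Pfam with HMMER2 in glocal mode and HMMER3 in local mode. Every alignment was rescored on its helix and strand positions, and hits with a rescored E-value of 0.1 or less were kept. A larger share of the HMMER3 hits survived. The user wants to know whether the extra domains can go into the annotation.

The telling detail is that one cutoff served both programs. After fold-critical rescoring, reported wrong-superfamily hits look more significant under HMMER3. At 0.1, expect roughly four fifths of them to survive, against half of HMMER2's. Both lists need tightening, with HMMER3's cutoff about 100 to 1,000 times stricter.

To fix this:

1. Search sequences of known superfamily against the whole library with each program, and rescore as before.
2. List every model belonging to each superfamily. Label hits to other models as negatives.
3. Separately for each program, find the fraction of reported negatives with fold-critical E ≤ t, and choose the t that gives your target.
4. Confirm errors and sensitivity on held-out superfamilies, then refilter the anemone hits.

For a 1% target, start near 1e-6 for HMMER2 and 1e-9 for HMMER3. These values rest on limited evidence, so let step 3 decide. The target describes reported negatives that pass, and does not say how much of your annotation is wrong. Record counts too, since HMMER2 can report many more negatives.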